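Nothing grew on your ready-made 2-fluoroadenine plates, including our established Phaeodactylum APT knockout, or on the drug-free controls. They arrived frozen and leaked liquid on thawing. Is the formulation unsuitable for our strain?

Freezing damage is much more likely than an unsuitable formulation. Ice crystals break up the agar gel, so it releases liquid on thawing and leaves a collapsed surface with unevenly distributed salts and nutrients. Because the drug-free controls also failed, 2-fluoroadenine cannot be the sole cause, and this result says nothing against your knockout's resistance. Please don't use the remaining plates, as drying will not restore them.

Send us the order and lot numbers, with photographs of the plates and packaging if you have them, so that we can look into the shipment and a replacement. New plates should arrive unfrozen and be stored inverted in the dark at 2 to 8 °C, away from the back wall of the fridge.

The other possibility is a problem with the inoculum or incubation. You can check this now by spotting the same culture onto your usual freshly poured agar and inoculating some liquid medium. Growth on your own agar points to our plates. If only the liquid grows, look at plate drying, lighting and temperature, and if neither grows, start from a backup culture.

Before committing a transformation to a new batch, spot dilutions of exponential wild type and knockout cells onto both selective and drug-free plates. Incubate at 18 to 22 °C under your normal lighting for two to three weeks. Both should grow without the drug, and only the knockout with it. If intact drug-free plates fail while your own agar works, send us your recipe so we can compare salinity, nitrogen source and supplements. This matters particularly if your line carries another mutation, such as one requiring uracil or ammonium.

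If you cannot wait, pour 1% agar in half-salinity f/2, adding 10 µM 2-fluoroadenine and 5 mg/L adenine once it has cooled to about 55 °C. Should the failed plates hold irreplaceable cells, rinse them into drug-free liquid medium today and keep them in low light, as some may still recover.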